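Zymography is meant to find enzymes that cut bacterial walls. Proteins are separated in a gel containing wall material, and active ones clear a band. Weak enzymes can leave no trace, probably because a densely crosslinked wall stays in place after a few cuts.

The yeast two-hybrid assay finds binding partners by making growth depend on their contact. It can overlook a partner that the cell rapidly degrades, probably because too little remains to drive growth. In each method, the activity can be real while a further requirement for seeing it goes unmet.

**Exercise**

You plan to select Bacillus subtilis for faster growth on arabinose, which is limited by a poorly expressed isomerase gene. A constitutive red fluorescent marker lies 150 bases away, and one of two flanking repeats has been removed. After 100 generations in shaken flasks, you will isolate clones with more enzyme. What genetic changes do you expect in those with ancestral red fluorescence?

**Solution**

Extra isomerase copies are the counterpart of cutting or binding. Inclusion of the marker is the further requirement, like wall loss or protein survival. Arabinose gives no reward for including it, so answering "promoter mutations" risks undercounting amplifications.

In E. coli, repeat-independent duplications can beat promoter mutations and exclude an immediately adjacent marker. Suspect this in Bacillus too, although the proportions cannot be predicted. More red would support amplification, but ancestral red leaves both explanations open.

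To decide, minimise unselected growth and assay the isomerase gene by qPCR against a distant single-copy locus. Subtract reference Ct from target Ct, then subtract the ancestor's difference to obtain ΔΔCt. At efficiencies near 100%, copy number is 2^(−ΔΔCt). Sequence the same clones' promoters before assigning them.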